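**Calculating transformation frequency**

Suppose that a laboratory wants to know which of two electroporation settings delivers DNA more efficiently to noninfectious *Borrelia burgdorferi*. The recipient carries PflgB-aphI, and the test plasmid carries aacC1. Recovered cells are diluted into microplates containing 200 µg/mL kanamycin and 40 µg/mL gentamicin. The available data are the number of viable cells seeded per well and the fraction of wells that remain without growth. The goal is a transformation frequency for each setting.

The calculation is valid only if untransformed cells cannot grow. Here they may, because PflgB-aphI can raise the gentamicin minimum inhibitory concentration (MIC) from about 20 to about 80 µg/mL. The existing counts could largely reflect survival of the recipient.

First measure that recipient's MIC in duplicate twofold dilutions, beside unmarked and aacC1 controls. Start at 10,000 cells/mL and incubate at 34°C in 5% CO2. Check motility after at least four days and color several days later. The MIC is the lowest dose leaving red medium without motile cells.

Then repeat the selection with at least 80 µg/mL gentamicin, never below the measured MIC and well below the aacC1 control's. Twice the recipient's MIC is a sensible but unproven margin, so require an equally dense no-DNA control to stay negative throughout. Verify positive wells by PCR.

Only then calculate the frequency as −ln(P0)/N, where P0 is the fraction of wells without growth and N is the number of viable cells seeded per well.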